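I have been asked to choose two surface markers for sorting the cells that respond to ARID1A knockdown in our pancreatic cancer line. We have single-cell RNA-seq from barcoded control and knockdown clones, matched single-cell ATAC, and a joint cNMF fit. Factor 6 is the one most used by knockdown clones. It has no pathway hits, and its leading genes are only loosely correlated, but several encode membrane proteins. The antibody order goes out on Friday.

Picking the top membrane proteins assumes that these cells share a state. If each derepresses different genes, NMF can still pool them into one factor, and any two antibodies would catch an arbitrary subset. I need to settle that first.

I will take the top 20 genes and top 5% of cells with nonzero usage, then compute median cell-cell Pearson correlation over 200 draws of up to 100 cells. For clones with at least 20 cells, I will calculate the Spearman correlation between median usage and dispersion, the median distance to the clone centroid in 30 principal components.

Both numbers need a null. I will shuffle each gene independently across cells, using 1,500 variable genes plus the factor's top 50, refit 30 shuffles at the same rank, and score every resulting factor, keeping the observed dispersions.

Unusually low similarity and an unusually strong dispersion correlation would suggest a variability axis. If that survives depth matching, holds within knockdown clones, and agrees with ATAC peak entropy, I will propose comparing high-dispersion and low-dispersion clones instead of ordering antibodies.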